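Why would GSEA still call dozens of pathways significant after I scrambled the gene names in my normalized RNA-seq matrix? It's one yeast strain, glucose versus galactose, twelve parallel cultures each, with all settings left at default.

The likeliest reason is that the default phenotype permutation asks a question your scrambling didn't make false. It compares each set with what you'd see if carbon source had no effect. Scrambling names destroys the pathways but keeps the glucose versus galactose difference, so random sets still contain strongly responding genes.

The default weighted score then magnifies them. Parallel cultures of one strain have little biological variation to hold signal-to-noise scores down, and relative counting noise shrinks as counts rise, favoring well-expressed responders. With twelve tight replicates, the rows that were GAL1, GAL7, GAL10 and other glucose-repressed genes score far above most others, and two or three can carry whichever set they land in. Shuffling sample labels mixes the sugars and flattens those extreme scores, so the permutations rarely match the observed enrichment. Your data can be excellent and still do this.

Look at a few of the significant plots, where I'd expect a steep jump at a handful of genes followed by a long drift. Desktop GSEA's variance floor limits how much abundance contributes, so check that part by looking for edgeR dispersions around 0.01 or lower and a score spread that keeps widening with mean count. Then rerun the scrambled matrix with the permutation type set to gene_set. The hits should all but vanish, because the comparison sets now draw on the same extreme genes. Changing the enrichment statistic to classic tests the weighting directly.

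Check your cutoff too. GSEA's summary highlights FDR below 0.25 and nominal p-values, and among a thousand random sets about fifty will have nominal p below 0.05 by chance. Use FDR below 0.05. If the hits persist and are sensible ones, such as respiration, make sure you shuffled the name column alone rather than reordering whole rows.

For the real analysis, I'd take raw counts through low-count filtering, TMM and limma-voom, then use camera with use.ranks=TRUE, which resists extreme genes and allows for correlation within sets. Preranked GSEA with classic scoring is a reasonable alternative, though optimistic for coregulated groups like ribosomal proteins. Whichever you choose, repeat your scramble ten or twenty times, and expect most runs to return nothing.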